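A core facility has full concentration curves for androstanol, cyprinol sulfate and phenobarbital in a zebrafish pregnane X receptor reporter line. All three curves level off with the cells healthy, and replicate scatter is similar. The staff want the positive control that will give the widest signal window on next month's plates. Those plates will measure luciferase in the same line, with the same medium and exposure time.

Light output reflects both receptor activation and how much agonist survives in the cells. Reporter plateaus can therefore mislead when carried over to enzyme induction in hepatocytes, which may clear steroids and bile salts faster. Here the cells, readout and timing stay the same, so any loss is already built into each curve.

At concentration C, signal = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), with midpoint EC50 and slope n. As C rises, the window approaches maximum minus baseline. Choose the compound with the highest reporter plateau and dose on that plateau.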